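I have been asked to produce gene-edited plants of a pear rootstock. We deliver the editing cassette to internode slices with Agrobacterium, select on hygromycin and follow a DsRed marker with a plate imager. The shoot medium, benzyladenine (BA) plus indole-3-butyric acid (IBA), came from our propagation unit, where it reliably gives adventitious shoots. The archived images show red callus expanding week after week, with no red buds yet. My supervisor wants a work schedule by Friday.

First I must compare auxins on slices that have been inoculated and are growing on hygromycin. The propagation unit only established what untreated tissue needs. Expanding red callus tells me the cassette arrives, so stronger infection is a poor bet, and adjusting IBA alone assumes that related auxins are interchangeable.

I will test IBA and indole-3-acetic acid (IAA) separately at 0.1, 0.2, 0.3, 0.4 and 0.5 mg/L, each against 1.5, 2.0, 2.5 and 3.0 mg/L BA, alongside the unit's recipe. The close spacing guards against skipping a narrow response. Each slice stays on one combination from preculture through shoot formation.

Seeing at least one event with 95% probability takes roughly 3/p slices, or 150 per medium at 2%. I will therefore schedule successive batches, each containing every medium.

The imager's useful output is independent red shoots per inoculated slice. Total red area would reward callus. Integration and editing need separate confirmation.

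I cannot promise that IAA will win. That lead rests on a single grapevine cultivar, and pear needs its own answer.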